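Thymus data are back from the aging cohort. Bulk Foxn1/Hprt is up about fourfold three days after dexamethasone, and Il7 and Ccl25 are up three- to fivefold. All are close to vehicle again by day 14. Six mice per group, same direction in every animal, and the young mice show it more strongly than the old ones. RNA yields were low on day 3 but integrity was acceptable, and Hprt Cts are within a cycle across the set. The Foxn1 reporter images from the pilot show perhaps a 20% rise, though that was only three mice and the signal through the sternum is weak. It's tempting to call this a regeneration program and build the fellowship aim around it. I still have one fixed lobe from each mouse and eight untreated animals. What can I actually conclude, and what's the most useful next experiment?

You can conclude that these transcripts make up a larger share of thymic RNA on day 3, but not yet that regeneration is induced. My best bet is stromal enrichment. Dexamethasone kills most double-positive thymocytes, so epithelial transcripts can rise fourfold without changing per cell. That fits the low yields, the three genes moving together and the larger effect in young mice. Stable Hprt Cts don't exclude it with equal RNA input, and the reporter pilot is too weak to decide.

- Start with the fixed lobes. Compare vehicle, day 3 and day 14 using Foxn1 RNAscope or immunostaining with keratin 8 and keratin 5, measuring signal per epithelial cell separately in cortex and medulla.
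- Run Epcam and Krt8 on your remaining cDNA. If they also rise fourfold, enrichment is the likely explanation.
- Then use the eight mice for four dexamethasone versus four vehicle at day 3, ideally all one age. Weigh each thymus, count thymocytes and epithelial cells, and run qPCR on sorted CD45-negative, EpCAM-positive cells, separating cortical from medullary if yields allow. Practice the digestion on spare tissue first.

Higher expression per cell within a subset would support an induced response, though showing that it drives regeneration requires a perturbation. For now, frame the aim around why thymic recovery changes with age, which holds up either way.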